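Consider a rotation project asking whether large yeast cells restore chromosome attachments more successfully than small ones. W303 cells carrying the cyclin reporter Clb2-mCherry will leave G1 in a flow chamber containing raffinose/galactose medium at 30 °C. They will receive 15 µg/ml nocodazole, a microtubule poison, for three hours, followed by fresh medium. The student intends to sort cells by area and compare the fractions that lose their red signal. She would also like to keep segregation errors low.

**1. Will those fractions measure reattachment?**

No. Clb2 disappears when APC/C, the enzyme triggering its destruction, is active. In W303 treated this way, over half of the cells that lose Clb2 completely still have foci of the checkpoint protein Mad2 when the loss begins. Such foci ordinarily signal unattached chromosomes, yet she would count these cells as successes. Escape from arrest before attachment finishes is the probable explanation, though some spots could be leftover or unrelated.

**2. What should she measure?**

She should score Mad2 and Clb2 together in each cell.

- Add Mad2-GFP and film from G1 through division, including a drug-free chamber. Collect 11 green planes at 0.3 µm spacing.
- Subtract background from Clb2, smooth the trace and mark where a lasting fall begins. List arrested and partly degrading cells separately.
- Deconvolve the green stacks, make maximum projections and enhance spots with a Laplacian-of-Gaussian filter. Record each cell's maximum in every frame.
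- Call Mad2 localized when the value at Clb2 onset exceeds 1.1 times that cell's highest value in the opening 20 minutes of G1.
- Repeat with slightly different thresholds and frames. If the conclusion flips, or drug-free cells are positive, recalibrate or label kinetochores, the chromosomes' attachment sites.

If foci form during arrest and vanish before onset, Clb2 is a reasonable stand-in for recovery. If they often persist only in treated cells, she should classify cells individually and track a fluorescently marked chromosome to count errors.

**3. How can she reduce missegregation?**

She can induce one additional, GAL1-driven MAD2 copy by giving raffinose-grown cells 2% galactose an hour before G1 release. This hides Mad2-GFP foci, so segregation becomes the readout. The APC-A mutant, whose APC/C binds its activator Cdc20 weakly, also works, but can leave about 40% of cells with undivided nuclei. Both slow mitotic exit without guaranteeing correct division. Because her size comparison needs visible foci and unaltered timing, she should run it in the two-color strain with neither modification.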